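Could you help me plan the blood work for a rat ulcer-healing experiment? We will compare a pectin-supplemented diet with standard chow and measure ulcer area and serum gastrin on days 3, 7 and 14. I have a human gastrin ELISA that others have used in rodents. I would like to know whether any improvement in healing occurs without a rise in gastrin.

Your hoped-for conclusion depends on believing a flat gastrin result, so build in a group that ought to read high. In mice, there is a human ELISA that reportedly shows no separation between known high-gastrin animals and controls, despite earlier use in that species. That does not establish a fault in rats or in your kit, but it is good reason to test yours.

First, arrange about four rats with an established cause of high gastrin and four controls of the same age. A standard omeprazole course is a reasonable choice, since strong acid suppression raises gastrin in rats. Pick a regimen with a documented fasting response, and write down the expected increase beforehand. These animals matter more than anything else here. Adding synthetic gastrin to serum would not tell you whether the kit sees what a rat secretes.

Second, use a single collection routine for those rats and for both diets at every time point. I would fast overnight, chill the blood as soon as it is drawn, centrifuge cold and put the serum straight at −80 °C. Other routines may do equally well. Freeze a second aliquot of everything.

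Third, take one high serum through successive twofold dilutions until it should be in the normal range. Run that series and the eight reference sera with your ulcer samples.

Fourth, read the reference wells before comparing diets. You need about the increase you wrote down, and you need neighboring dilutions to be distinguishable. If you get both, keep the ELISA and interpret the diet comparison normally.

Otherwise, matching diet groups tell you nothing. Send the second aliquots for a rat-validated assay, such as a suitable radioimmunoassay, and switch if it separates the references. Should that fail too, revisit the fast, the handling and the omeprazole dosing.

For now, add the eight rats to your order and schedule their bleed with day 3.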